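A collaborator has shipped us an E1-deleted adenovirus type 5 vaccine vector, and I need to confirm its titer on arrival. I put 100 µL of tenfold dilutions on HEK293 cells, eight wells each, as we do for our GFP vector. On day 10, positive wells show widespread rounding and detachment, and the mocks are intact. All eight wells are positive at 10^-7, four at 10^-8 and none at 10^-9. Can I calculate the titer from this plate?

Yes, you can use the ordinary calculation. Visual scoring on HEK293 becomes a concern with LaSota Newcastle disease vaccine vectors, which may cause only isolated rounding even when a GFP version is easy to read. Those are better started on adherent Vero in serum-free VP-SFM, where aggregates and monolayer disruption reveal infection.

Your vector is an E1-deleted adenovirus. HEK293 cells supply the E1 functions it needs and are its standard titration host, whereas Vero cells do not supply them. You also see unmistakable damage from the vaccine construct itself, so there is no reason to change cells.

Use log10(TCID50/mL) = x + d(S − 0.5) − log10(V). Your last fully positive dilution gives x = 7, and tenfold steps give d = 1. The positive fractions from that dilution onward sum to S = 1.5, and the inoculum V is 0.1 mL. The result is 7 + 1 + 1 = 9, so report 1 × 10^9 TCID50/mL, along with the cell line and reading day. Allow for normal variation between plates when comparing it with the sender's value.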